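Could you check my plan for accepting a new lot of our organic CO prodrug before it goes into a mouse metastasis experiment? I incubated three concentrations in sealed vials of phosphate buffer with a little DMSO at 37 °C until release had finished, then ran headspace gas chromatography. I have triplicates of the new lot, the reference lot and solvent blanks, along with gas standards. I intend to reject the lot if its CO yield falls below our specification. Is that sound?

Yes, judge the lot by the CO you measured. A weak CO signal can mislead in organs, where a large, variable endogenous pool can conceal what an effective dose adds. Your vials contain only buffer, solvent and compound, so that pool is absent, and the seal retains the released gas.

Convert peak areas using your standards, subtract the blank, and divide moles of CO by moles of prodrug. Confirm that the replicates agree and the reference lot performs normally, then reject the new lot if it misses the specification.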